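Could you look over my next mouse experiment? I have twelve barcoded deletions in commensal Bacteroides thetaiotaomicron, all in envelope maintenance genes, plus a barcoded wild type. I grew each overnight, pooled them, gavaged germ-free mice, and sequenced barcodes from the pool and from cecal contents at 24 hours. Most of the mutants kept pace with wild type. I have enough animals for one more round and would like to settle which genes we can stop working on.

The standard move is to repeat the overnight pool and discard whatever stays neutral, but that could reproduce the same misleading answer. An envelope mutant can be abnormal during growth and recover its shape in stationary phase. Growth in the mouse won't necessarily expose it, since cells may encounter bile before they resume dividing. Spend your remaining animals on two pools, one stationary and one exponential.

1. Record a growth curve for every strain in your inoculum medium. Image each in both phases for length, width, and branching. Expression data won't do, because shape can change while transcript levels hold steady.

2. Build each pool with all members, including wild type, in the same phase. Time harvests individually to allow for lagging mutants, and look at the cells again just before mixing.

3. Give both groups the same viable dose with identical handling. Calibrate by plating, since odd shapes distort optical density.

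4. Measure each pool's own input. Dead cells also carry barcodes, so plate inputs and cecal samples alike and sequence the recovered colonies. For every mutant in every mouse, calculate the competitive index as CI = (mutant/wild-type reads out) / (mutant/wild-type reads in). Compare log(CI) between pools. The ratio of geometric means estimates how much starting phase matters.

5. Grow both pools in broth to detect general growth or handling costs, and measure survival after a short bile exposure to see whether fragility could explain any gap.

Set a gene aside only if its CI is near one in both pools, and limit that verdict to this model at 24 hours. Where the pools disagree, report a defect that depends on inoculum phase. Little is known about how common this is, so your pools may well agree. Until then, label your existing values as stationary-phase results, with exponential cells untested.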